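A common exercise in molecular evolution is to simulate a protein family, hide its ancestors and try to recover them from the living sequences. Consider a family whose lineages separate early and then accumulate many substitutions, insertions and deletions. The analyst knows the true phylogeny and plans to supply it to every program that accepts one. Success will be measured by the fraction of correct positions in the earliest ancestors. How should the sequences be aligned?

The telling detail is that the targets lie near the root of a divergent, indel-rich, star-like family. In such simulations, PAGAN and Clustal Omega yield poorer deep ancestors when guided by the true tree, even as nearly all other nodes improve. Withhold it from both for these targets. PRANK should receive it, since it gains about ten percentage points near the root. Two MAFFT modes nevertheless outperform all three programs at that depth. Align this family with L-INS-i if it has one domain, or E-INS-i if it has several, and use the phylogeny for reconstruction.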